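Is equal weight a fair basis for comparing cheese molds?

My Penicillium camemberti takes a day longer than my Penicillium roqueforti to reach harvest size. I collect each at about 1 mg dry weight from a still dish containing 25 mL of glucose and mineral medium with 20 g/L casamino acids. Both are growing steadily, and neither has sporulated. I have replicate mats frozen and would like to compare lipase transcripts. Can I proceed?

Yes, you can. Weight becomes a poor guide when mats use up the broth's free amino acids, since they can keep growing afterward and species react differently. In that case you would stage each dish by assaying its spent broth. But your dishes each began with 500 mg of casamino acids, largely free amino acids, and produced only 1 mg of mycelium. That much growth barely touches the supply, even with an extra day. Extract both sets together, normalize to validated reference genes, and compare them as planned.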